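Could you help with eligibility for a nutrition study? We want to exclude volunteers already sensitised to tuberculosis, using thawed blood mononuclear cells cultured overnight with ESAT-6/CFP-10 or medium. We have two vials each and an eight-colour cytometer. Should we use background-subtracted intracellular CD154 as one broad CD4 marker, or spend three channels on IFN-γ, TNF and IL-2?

A broad marker buys its extra positives at some risk to specificity. When many cells express it anyway, chance differences between wells and incidental activation can both outlast subtraction and look like responses.

For you, each such call means an eligible volunteer turned away. Overnight CD154 can flag many people whose interferon-gamma release assay (IGRA) is negative, and may barely change on conversion, when cytokines clearly rise. The reason hasn't been established.

Take the cytokines, since CD154 alone can badly overcount sensitisation. Count CD4 cells making any of the three, and compare each person's wells with a one-sided Fisher's exact test. Require a Benjamini–Hochberg false discovery rate no higher than 0.01, plus a frequency at least three times background. Weak responders can slip through, so confirm eligibility by IGRA. Reports on CD154 conflict, so include it in a pilot, and check how well each readout separates local IGRA-positive and IGRA-negative donors.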